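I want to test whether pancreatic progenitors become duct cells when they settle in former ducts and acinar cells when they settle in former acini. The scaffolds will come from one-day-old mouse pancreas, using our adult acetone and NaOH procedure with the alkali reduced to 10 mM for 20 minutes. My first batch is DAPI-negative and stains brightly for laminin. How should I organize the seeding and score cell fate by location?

First establish that those locations still exist. Newborn matrix can collapse when emptied of cells, even in brief, dilute alkali, and still stain for laminin. Make a batch that is crosslinked while cells support it.

1. Agitate fresh, intact pancreata for 5 minutes at room temperature in newly prepared 5 mM EDC, a carbodiimide, in 0.1 M MES, pH 4.7.
2. Continue with acetone for 2 hours, changed halfway, 10 mM NaOH until transparent, and about 500 U DNase I for 2 hours at 37°C. Keep agitating, and rinse with ultrapure water after EDC and each later reagent.
3. Wash for three days in PBS with penicillin and streptomycin, then for 4 hours in medium.

Compare both batches with native pancreas. Score fate by location only if ducts and acini are open, laminin and collagen IV are continuous, and nuclei, cytoplasm and E-cadherin are gone.

Then pilot the seeding. These scaffolds support living cells, but cells added on top mostly stay outside or between lobules. Duct injection might help. Progenitor differentiation on them is untested, so include scaffold-free controls.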